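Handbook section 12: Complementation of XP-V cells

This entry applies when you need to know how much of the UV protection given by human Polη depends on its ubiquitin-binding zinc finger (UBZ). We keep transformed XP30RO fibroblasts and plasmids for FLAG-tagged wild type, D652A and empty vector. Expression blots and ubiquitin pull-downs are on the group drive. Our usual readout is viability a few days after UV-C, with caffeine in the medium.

The three stock plasmids cannot answer this alone. Polη with a mutated UBZ can accumulate poorly on chromatin and rescue far less than a nuclear-targeted version with the domain removed. Neither an expression blot nor a pull-down reveals this.

1. Clone residues 1–511 with a C-terminal nuclear localization signal, and run it beside D652A. This is the most important addition, because it eliminates ubiquitin binding by a second route. The signal replaces the one lost with the tail.

2. Make a full-length PIP2 mutant. The truncation lacks this PCNA-binding box, near residue 707, so this is its proper comparator. It should rescue about normally.

3. Make a full-length PIP1/PIP2/PIP3 mutant and a truncated PIP1/PIP3 mutant by changing the conserved hydrophobic residues to alanine. PIP1 lies near 443 and PIP3 near 483. The boxes cover for one another and can conceal a UBZ contribution, which is supported if the truncated member of this pair rescues less.

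4. Establish stable pools at similar expression, so that abundance does not explain the differences.

5. Fractionate irradiated and unirradiated cells from each pool. Extract with mild detergent, digest the pellet with micrococcal nuclease, and blot whole-cell, soluble, chromatin and insoluble samples. Do not score foci instead, because PIP2 mutants reach chromatin and rescue without forming them.

6. Read the dose giving 37% survival from each curve. With these doses, calculate rescue lost as (wild type − construct)/(wild type − vector), which puts all constructs on one scale.

7. If D652A is low on chromatin and rescues less than the truncation, report the truncation's loss minus the PIP2 mutant's loss. Expect a partial contribution. If both UBZ designs agree and reach chromatin normally, you can blame lost binding more confidently.

State in your report that the truncation also removes RAD18-binding, REV1-binding and regulatory sites. Support for this procedure comes from ectopic expression in transformed fibroblasts and short assays with caffeine, and the cause of the point mutants' extra defect is unknown.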